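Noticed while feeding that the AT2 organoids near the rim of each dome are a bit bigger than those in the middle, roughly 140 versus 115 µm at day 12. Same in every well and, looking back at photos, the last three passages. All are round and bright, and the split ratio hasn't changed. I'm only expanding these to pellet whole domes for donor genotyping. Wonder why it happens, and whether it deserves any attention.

This is almost certainly the normal edge effect in a matrix dome, and it needs no attention for what you're doing. Round, bright organoids and a steady split ratio over three passages tell you the culture is healthy.

The likeliest reason is diffusion. Organoids at the rim sit under a thin layer of gel and get first access to growth factors, nutrients and oxygen, while those in the middle have more gel and more competing neighbours between them and the medium. Uneven seeding can add to it, as can the flattening of organoids against the plastic where the gel is shallow, which makes them look wider from above. Your difference of about 20% in diameter amounts to less than one extra doubling, so a slight growth advantage over 12 days is enough to explain it.

Position in the dome won't change the donor's genotype, so keep your usual routine and pellet everything together. At harvest, dissolve the gel in cold Cell Recovery Solution for 30 to 60 minutes on ice, spin at about 300 to 500 g for five minutes at 4 °C, and wash once in cold PBS. Precoating tips and tubes with 1% BSA stops organoids sticking to the plastic. If a glassy layer remains above the pellet, repeat the cold wash, since leftover gel can clog a spin column. Then extract straight away or freeze the drained pellet at −80 °C. A few well-filled domes should give ample DNA for PCR or a SNP array.

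I'd only change something if the central organoids began to darken, collapse or stop growing, or if you later wanted to measure size or drug responses. In that case, use smaller domes of 15 to 25 µL, seed more sparsely and feed every two days.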